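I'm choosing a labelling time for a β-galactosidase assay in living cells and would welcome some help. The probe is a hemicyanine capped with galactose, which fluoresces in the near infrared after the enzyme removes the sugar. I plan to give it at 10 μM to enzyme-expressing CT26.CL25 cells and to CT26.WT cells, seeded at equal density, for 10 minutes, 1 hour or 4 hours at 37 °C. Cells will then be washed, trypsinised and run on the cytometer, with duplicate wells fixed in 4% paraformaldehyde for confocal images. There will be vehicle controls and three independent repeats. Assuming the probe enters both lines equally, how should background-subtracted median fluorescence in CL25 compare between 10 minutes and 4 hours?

Your signal is the dye made during labelling minus whatever leaves before measurement. Probe enters from a large reservoir in the medium, and the abundant enzyme in CL25 keeps removing galactose. Ten minutes allows little time for uptake and cleavage, so product should continue building beyond that.

The released dye isn't covalently anchored, so some can escape into the medium, washes and trypsin. To erase the time difference, it would have to reach a steady level within about ten minutes, or leak almost completely during harvest. Hemicyanines of this kind are fairly lipophilic and tend to remain in membranes and organelles, making partial loss more likely. Fixation can redistribute or release more dye, but that affects only your confocal wells. Keep the cytometry samples cold after detachment and run them promptly.

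Accumulated cationic dye could also stress mitochondria, and damaged cells might leak or be washed away. Reversing the comparison would take substantial injury to much of the population. That is unlikely at 10 μM for four hours, and a viability gate in a separate channel will exclude dead cells from the median.

I expect background-subtracted CL25 fluorescence to be clearly higher at 4 hours than at 10 minutes. The gain will probably be less than the 24-fold difference in time, as production and loss approach balance. WT may also rise slightly through its own lysosomal β-galactosidase. Four hours should give the stronger signal, but choose 1 hour if it already separates CL25 cleanly from WT.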